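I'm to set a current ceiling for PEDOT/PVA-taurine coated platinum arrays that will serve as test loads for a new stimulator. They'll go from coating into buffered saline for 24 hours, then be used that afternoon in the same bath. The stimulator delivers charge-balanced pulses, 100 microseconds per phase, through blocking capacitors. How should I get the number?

Direct current damage is the obvious fear, but the capacitors cover that. More interesting is that I'd be rating a newly made part, and such ratings can fail if processing changes it before use. With this coating, drying and ethylene oxide sterilisation tend to lower the charge injection limit, leaving the fresh figure too generous.

That requires the arrays to be processed, though, and mine just stay in their bath. The fresh, soaked coating is the one we'll use.

So I'll measure once, after the soak. I'll increase the current until the end-of-cathodic-phase voltage, less the access voltage, reaches −0.6 V against Ag/AgCl, and set the ceiling below that with our usual margin.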